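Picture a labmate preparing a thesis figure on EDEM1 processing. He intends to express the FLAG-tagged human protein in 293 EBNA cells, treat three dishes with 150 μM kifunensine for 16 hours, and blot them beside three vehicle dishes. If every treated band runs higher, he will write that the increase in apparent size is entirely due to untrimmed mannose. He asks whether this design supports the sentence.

The usual approach reads a kifunensine shift as retained mannose, but band height cannot show that mannose is the only change. Under his conditions, EDEM1 can remain slower than its control even without N-glycans. Replicate dishes would reproduce that shift without explaining it.

He should denature lysate from each condition and prepare portions with and without PNGase F, using the manufacturer's protocol. All four go on the same gel, with the two digests adjacent and balanced for EDEM1 signal. Any gap between the digests calls for a repeat with additional enzyme or time.

The cause of a lasting gap is unsettled. Delayed signal sequence cleavage is one possibility and a modification that resists the enzyme is another, so the thesis should claim neither without direct evidence.

He should hold the sentence until he sees those lanes. If they align, he can attribute the shift to N-glycans. If complete digestion leaves them apart, he should write that retained N-glycan mannose may contribute but does not account for the whole increase.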